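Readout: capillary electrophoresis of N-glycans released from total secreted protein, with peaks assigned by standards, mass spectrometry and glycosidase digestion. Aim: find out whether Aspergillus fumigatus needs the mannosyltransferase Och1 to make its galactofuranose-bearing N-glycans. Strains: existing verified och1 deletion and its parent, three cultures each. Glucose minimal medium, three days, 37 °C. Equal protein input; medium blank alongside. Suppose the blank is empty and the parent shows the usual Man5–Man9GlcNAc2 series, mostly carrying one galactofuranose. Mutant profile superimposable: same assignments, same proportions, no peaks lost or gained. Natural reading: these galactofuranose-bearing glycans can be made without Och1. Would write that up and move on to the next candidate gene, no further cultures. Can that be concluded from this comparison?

The trace registers glycans released from whatever protein is in the medium, so could those galactofuranose peaks turn up in the mutant without its having made them? The empty blank rules out the medium. Anything carried in with the inoculum came from the same deletion strain, and with the deletion verified, residual Och1 isn't an explanation either.

Could the peaks be something else? Mass alone wouldn't distinguish galactofuranose from another hexose, but you also have standards and glycosidase digestion, with the same assignments in both strains. A substitute would have to match in mobility, mass and digestion across the whole series, which is hard to credit.

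Now, what could change without showing? Long outer chains, the sort Och1 initiates in yeast, might escape this separation or sit on wall proteins you never collect. Equal protein input could hide reduced secretion, and a change on one minor glycoprotein could vanish in the total. Those would matter if you were claiming that Och1 does nothing, but none removes the glycans you actually see in the mutant.

Another mannosyltransferase might be standing in, or Och1 might be idle in glucose minimal medium. Either way, the glycans are still being made without it. And if three days of exposure to secreted glycosidases trimmed larger structures down to this series, the mutant must still have built the galactofuranose-bearing precursors. Your claim rests on the products being present when the gene is absent, so it doesn't need the statistical power to exclude a small difference, and three cultures each is adequate.

So yes, with that result you can conclude that A. fumigatus makes these secreted galactofuranose-bearing N-glycans without Och1 under these conditions. Write it up and move on to the next gene, with no further cultures.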